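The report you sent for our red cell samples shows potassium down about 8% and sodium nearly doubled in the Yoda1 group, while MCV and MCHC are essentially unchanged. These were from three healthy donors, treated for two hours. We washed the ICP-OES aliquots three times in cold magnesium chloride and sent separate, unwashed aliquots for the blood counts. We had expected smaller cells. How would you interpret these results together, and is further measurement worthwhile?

The results fit together: sodium gain has probably offset potassium loss. Red cells typically contain about 100 mmol of potassium and 8 mmol of sodium per litre of cells, so your changes represent roughly 8 mmol out and 8 mmol in. With total cation content unchanged, water stays put, as do MCV and MCHC.

That is consistent with PIEZO1 opening, since it passes both ions. Marked shrinkage also needs enough calcium entry to activate the Gardos channel.

1. First, add sodium and potassium in molar units for each donor, normalized to hemoglobin or cell count. Similar totals in treated and control cells support this interpretation, and if you only need to show altered cation permeability, you can stop there.

2. Check the incubation buffer. Absent calcium or residual EDTA or citrate would limit Gardos activation, while albumin can reduce free Yoda1. If you used RPMI/Albumax, two hours may simply be too early: 1 µM Yoda1 can take about six hours to dehydrate cells detectably there, probably because calcium is low. The timing may vary, so check at 6 and 24 hours with matched DMSO if you need shrinkage in that medium.

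3. If shrinkage matters, run one small experiment in HEPES-buffered saline with glucose and 2 mM calcium, where dehydration should show within 30 minutes. Compare DMSO, Yoda1 and Yoda1 plus 10 µM TRAM-34 at 10, 30 and 120 minutes, with 1 µM A23187 as a positive control. Shrinkage blocked by TRAM-34 would implicate the Gardos channel.

For that experiment, calculate MCHC from hemoglobin and a promptly spun hematocrit, because transport delays and analyzer diluent can blur small volume changes.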